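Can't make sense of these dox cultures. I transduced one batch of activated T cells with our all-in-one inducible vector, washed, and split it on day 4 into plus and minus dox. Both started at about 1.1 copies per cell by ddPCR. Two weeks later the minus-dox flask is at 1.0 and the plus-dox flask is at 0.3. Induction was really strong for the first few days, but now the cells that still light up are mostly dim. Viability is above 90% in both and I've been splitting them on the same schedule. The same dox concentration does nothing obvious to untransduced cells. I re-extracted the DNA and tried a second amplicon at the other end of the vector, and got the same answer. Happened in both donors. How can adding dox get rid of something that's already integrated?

Dox is almost certainly selecting against the cells that carry the vector. ddPCR reports a population average, and at 1.1 copies per cell roughly a third of your cells, possibly more, have no vector. If induced cells divide more slowly, the negatives take over, with high expressers lost first. That explains the dim survivors, and viability can stay high throughout. Silencing alone wouldn't lower copy number.

The likeliest burden is your payload, through growth arrest, death or fratricide. Next is the induction itself, since dox-bound transactivator and very high reporter expression can both cost fitness. Dox on untransduced cells tests neither.

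To separate them, run your vector beside a reporter-only version, each with no dox and about 10, 30, 100, 300 and 1,000 ng/mL. Take absolute counts and reporter flow every two to three days, with ddPCR at days 0, 7 and 14. Loss with only your construct implicates the payload, while loss with both implicates the induction system. For a quicker look, induce some of your minus-dox cells now with a proliferation dye, then compare division and annexin V in bright and negative cells at days two to four. Check your split records too, as lower cumulative expansion with dox would fit.

If it's the payload, use the lowest dose that works, induce for only 24 to 48 hours before the assay, or add a degron. If a surface receptor is driving fratricide, block or knock out its target. If the control drops too, lower the dox and try a weaker promoter for the transactivator. Sorting on a constitutive marker removes the negative competitors, though it can still favor poor inducers.

Your minus-dox culture is stable, so expand and bank without dox and induce fresh aliquots for each experiment. Avoid drawing functional conclusions from the two-week survivors, because they are a selected population.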